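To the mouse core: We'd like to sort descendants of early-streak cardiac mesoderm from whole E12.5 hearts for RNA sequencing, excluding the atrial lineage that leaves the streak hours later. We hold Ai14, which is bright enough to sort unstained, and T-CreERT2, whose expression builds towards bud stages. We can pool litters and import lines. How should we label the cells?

Low cell yield is the customary concern, but pooling litters takes care of that.

We'd pay more attention to the short gap between your wanted and unwanted cells. When a stimulus persists across two groups, the one better equipped to respond can dominate, even if it arrives as the stimulus fades.

Tamoxifen remains active for at least 24 hours, and your atrial progenitors carry more CreERT2. Probably for that reason, an early dose labels roughly 30% of ventricular muscle and nearly 90% of atrial muscle. Your "early" library would be contaminated with atrial transcripts. Dosing a day before T comes on gives sparse label, with no assurance of purity.

Because labelling depends on driver strength as well as drug timing, we recommend a driver that the atrial lineage lacks. Import Foxa2-CreERT2, mate for two hours, call that E0, and gavage about 0.08 mg/g at E6 plus 21 hours. Budget for around 10% ventricular coverage and some blank hearts. The outflow tract, endoderm and axial mesoderm also take label, so dissect cleanly and trim off the outflow tract. Before the first sort, section a few E12.5 hearts to confirm that the atria are unlabelled.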